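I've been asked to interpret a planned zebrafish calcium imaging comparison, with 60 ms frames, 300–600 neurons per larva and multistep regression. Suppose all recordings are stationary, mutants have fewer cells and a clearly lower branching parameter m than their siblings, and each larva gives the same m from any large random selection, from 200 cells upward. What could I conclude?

Slow drift is the usual objection, but these recordings would be stationary.

I also have groups differing in a second quantity that might move the score. Picture memory tests suffer from this, because forgetting an original earns the same credit as noticing that a lookalike has changed. With calcium imaging, pooling a fixed subset of cells into slow frames can depress m, especially below roughly 100 neurons.

To create a false gap, though, m must vary with count over the range I use. Here it would be flat throughout, so matching counts would change nothing.

I'd keep all the neurons, compare one estimate per larva, and conclude that the mutants' recorded activity is further from criticality.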